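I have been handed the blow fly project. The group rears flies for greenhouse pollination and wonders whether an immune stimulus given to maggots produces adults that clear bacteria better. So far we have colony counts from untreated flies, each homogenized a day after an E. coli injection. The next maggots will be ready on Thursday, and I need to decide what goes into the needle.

Dead cells would be tidy, but in mosquitoes they can leave adults unprotected, apparently because the stimulus must outlast metamorphosis. I will therefore make live, tetracycline-sensitive E. coli my main treatment, after finding a tolerated dose. Flies may differ, so I will test persistence with undegradable beads and heat-killed cells, beside broth-injected and untouched maggots. Challenging adults with a resistant strain and plating on tetracycline will exclude leftover larval bacteria, which I can measure separately in unchallenged flies on plain agar. Lower counts would not by themselves show better survival.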